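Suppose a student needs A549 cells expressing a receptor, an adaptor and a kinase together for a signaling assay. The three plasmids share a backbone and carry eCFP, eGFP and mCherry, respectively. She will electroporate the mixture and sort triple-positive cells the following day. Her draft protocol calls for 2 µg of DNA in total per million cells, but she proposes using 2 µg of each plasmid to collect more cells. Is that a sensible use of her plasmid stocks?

You may remember that adding DNA can be a waste. That is so when you lipofect three premixed plasmids into these cells. About half of the expressing cells show the full set, and tripling the DNA and lipid does nothing to improve the proportion. But look at how she delivers the DNA. She is electroporating, and with electroporation the dose matters. Her change should give several times as many triple-positive cells, with reporter brightness largely holding up.

So let us work through her experiment. First, she calculates the DNA from the cell count. For five million cells, she needs 10 µg of each plasmid, or 30 µg altogether. She mixes the three and electroporates as planned.

Second, she prepares three samples with one plasmid apiece. These give her the individual spectra she needs to separate the colors.

Third, she prepares three samples with two plasmids apiece. The one without the receptor sets the cyan gate, the one without the adaptor sets the green gate, and the one without the kinase sets the red gate.

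Fourth, she works out how many cells to prepare. Even at the higher dose, she should expect only about a fifth or a sixth of expressing cells to show everything. If her assay takes 50,000 complete cells, she needs roughly 300,000 expressing cells, with a further allowance for cells that express nothing, die or are lost in the sorter. Notice that the fraction applies to expressing cells, and not to everything she puts in the cuvette.

Finally, on the next day, she collects the cells inside all three gates, just as she intended. Her selection already checks each plasmid, and the additional DNA gives her more cells that pass. She should go ahead with 2 µg of each plasmid per million cells.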